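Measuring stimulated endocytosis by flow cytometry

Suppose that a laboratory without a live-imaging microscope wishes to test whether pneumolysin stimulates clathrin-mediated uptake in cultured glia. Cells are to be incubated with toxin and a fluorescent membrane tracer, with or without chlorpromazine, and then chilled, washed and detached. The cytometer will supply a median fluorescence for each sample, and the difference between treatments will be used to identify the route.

The decisive choice is the toxin concentration, which should be about 1 hemolytic unit per ml. At this level chlorpromazine reduces the induced uptake. At higher levels it makes pneumolysin treatment more cytotoxic to glia and fails as an inhibitor. This happens in the culture dish, whatever instrument reads the result, so similar medians at a high dose are no evidence against clathrin.

Prepare cultures with vehicle, drug, toxin and the two combined. In matching wells, determine the proportion of cells stained by propidium iodide during tracer exposure. Count before harvesting, on an ordinary fluorescence microscope, since washing and gating discard injured cells. A drug-only viability test is insufficient because the added harm needs both agents. Verify the drug separately against transferrin.

Divide each median by that of a time-zero sample. Then express toxin relative to vehicle, and the combined treatment relative to drug alone.

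When the combined wells show excess staining, repeat the tracer and damage measurements with less toxin. When uptake is lower and staining is unchanged, report support for clathrin-mediated uptake at the concentration used.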